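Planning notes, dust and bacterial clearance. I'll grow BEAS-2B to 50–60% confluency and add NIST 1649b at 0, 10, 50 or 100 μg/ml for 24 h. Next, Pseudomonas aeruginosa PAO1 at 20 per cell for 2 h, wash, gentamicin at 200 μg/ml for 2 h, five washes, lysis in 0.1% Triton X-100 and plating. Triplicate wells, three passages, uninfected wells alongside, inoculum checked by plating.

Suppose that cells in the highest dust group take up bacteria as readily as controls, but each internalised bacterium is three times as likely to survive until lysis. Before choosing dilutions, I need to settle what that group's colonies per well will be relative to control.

Gentamicin enters intact epithelial cells poorly over 2 h, so it kills the bacteria outside and largely spares those inside. The washes remove the drug, Triton releases the survivors, and each gives roughly one colony. Colonies per well therefore equal the number of intact cells, multiplied by the bacteria taken up per cell, multiplied by the fraction surviving until lysis.

Uptake is equal and survival is tripled, which leaves cell number. Could the dust kill enough cells to spoil the comparison? Dead cells wash away or admit gentamicin, so they would lower the count and could not create a false rise. Cancelling the effect would take the loss of two thirds of the cells. Urban dust at 100 μg/ml for 24 h should stress BEAS-2B while leaving most alive, and even a 10–20% loss would give 2.4 to 2.7 times control. That changes neither the interpretation nor the dilutions.

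The highest dust group should give about three times as many colonies per well as control.

That is only half a log, so the same tenfold series will serve for every group. As a rough planning estimate, 100,000 cells would receive two million bacteria, and recovery of 0.1–1% would give 2,000–20,000 CFU per control well, against 6,000–60,000 at the highest dose. I'll lyse in 1 ml and plate 100 μl each of neat, 1:10 and 1:100 lysate, counting plates with about 30–300 colonies. A control plate with 60 colonies should be matched by about 180 at the same dilution. If the control gives more than 100, I'll expect to read the dust group from the next dilution. I'll average the triplicates and calculate the ratio to control within each passage.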